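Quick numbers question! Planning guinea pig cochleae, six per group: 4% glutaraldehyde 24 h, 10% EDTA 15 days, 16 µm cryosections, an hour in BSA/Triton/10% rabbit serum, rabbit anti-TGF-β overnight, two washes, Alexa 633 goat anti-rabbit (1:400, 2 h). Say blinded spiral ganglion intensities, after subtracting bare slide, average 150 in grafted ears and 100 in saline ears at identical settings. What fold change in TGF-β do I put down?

Before we divide 150 by 100, let's ask what makes these sections bright. The ratio works only if nearly all the signal above bare slide comes from antibody bound to TGF-β. Routine immunofluorescence assumes lightly formaldehyde-fixed tissue with little background, and a block that the secondary ignores.

Here we have a day in 4% glutaraldehyde with no quenching step. That creates strong, broad autofluorescence and can mask epitopes. Using Alexa 633 helps, but we can't assume the far-red background is negligible after such heavy fixation, and subtracting bare slide removes none of it.

Then we block with 10% rabbit serum, which contains roughly 1 mg/mL rabbit IgG, probably a hundred times the primary concentration or more. Leftover aldehydes can attach that IgG covalently to the tissue. BSA will compete for some sites, but two washes won't remove what has bound. Our goat anti-rabbit then detects the blocking IgG just as it detects the primary, so background could easily rival or exceed the specific signal.

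Let's see how much that matters. If both groups share a background of 50, the specific ratio is 100 over 50, or twofold. At 90, it is sixfold. If grafting changes tissue density or IgG retention, the whole difference could arise with no change in TGF-β.

So we can't put down any TGF-β fold change from these readings, since 1.5 describes only total fluorescence. As this is still a plan, we should fix in 4% paraformaldehyde, block with normal goat serum, and subtract spiral ganglion background from matched nonimmune IgG sections in each group. If the tissue is already in glutaraldehyde, we can try borohydride quenching and goat serum on fresh sections, using unstained, no-primary and positive controls to establish that specific staining survives.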